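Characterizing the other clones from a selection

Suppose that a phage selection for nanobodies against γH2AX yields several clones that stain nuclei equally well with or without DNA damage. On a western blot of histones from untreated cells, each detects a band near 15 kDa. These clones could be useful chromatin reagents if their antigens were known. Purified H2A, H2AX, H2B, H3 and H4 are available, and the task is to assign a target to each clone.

Include the H2A–H2B heterodimer in the first blot. A panel with one histone per lane assumes that a band on a denaturing western reflects an epitope on one polypeptide, and it can miss the target entirely. The nanobody chromatibody gives a band of this size, yet it reacts where H2A–H2B is loaded and with no single core histone. Its preference for the dimer is reproducible in ELISA. Its blot behavior is known only from unquantified images, and other nanobodies may or may not share it. The two histones may overlap in the gel and reassociate as SDS is removed, or histone may leach off the membrane and rebind.

Proceed as follows for each clone.

1. Load each histone alone, the assembled H2A–H2B dimer and the extract that gave the band. Match the amount of each histone between its single and paired lanes, so that loading cannot explain a difference.
2. If no assembled dimer is available, try an equimolar mixture, although this has not been shown to work equally well. Keep the original gel conditions to preserve any overlap.
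3. Probe all lanes together and check that the extract reacts. A histone that gives signal alone needs no partner.
4. If only the pair reacts, perform an overlay. Blot the single histones, incubate replicate membranes with soluble H2A, soluble H2B or buffer, then wash and probe. A clone that needs both should give signal only where they have been combined.
5. Confirm by ELISA, coating wells at 10 µg/ml with single histones, H2A–H2B dimers, H3–H4 tetramers or mononucleosomes. This step requires assembled complexes.

If every purified lane is blank, run a native binding assay before investigating modifications or unrelated proteins. If only the pair reacts, record the heterodimer as the target once both overlay and ELISA agree.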